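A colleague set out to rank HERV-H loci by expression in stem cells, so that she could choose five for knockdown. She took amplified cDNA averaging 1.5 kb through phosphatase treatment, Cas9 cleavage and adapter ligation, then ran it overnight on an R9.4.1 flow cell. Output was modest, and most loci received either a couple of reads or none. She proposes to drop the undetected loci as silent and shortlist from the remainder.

The shortlist should wait, because such sparse counts cannot establish silence. Open the pore history first. Amplified cDNA is rich in 3′ hydroxyls that phosphatase leaves untouched, and these seem to carry unproductive adapters into the pores. If the adapter state dominates, running longer will help little.

She should rebuild the library with those ends sealed. For 2 µg of cDNA, that takes 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer, kept at 37 °C for two hours. Twenty minutes at 75 °C and a bead cleanup follow, then her existing dephosphorylation and cleavage.

Before tailing, she should also digest Cas9 with a thermolabile protease and heat-inactivate it. This gives around fourfold more data and exposes the shielded side of each cut, which may hold the bases that distinguish one locus from another.

The evidence behind these changes is narrow, so she should confirm that adapter occupancy has collapsed and that reads extend both ways. She can then rank loci using confidently assigned reads.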